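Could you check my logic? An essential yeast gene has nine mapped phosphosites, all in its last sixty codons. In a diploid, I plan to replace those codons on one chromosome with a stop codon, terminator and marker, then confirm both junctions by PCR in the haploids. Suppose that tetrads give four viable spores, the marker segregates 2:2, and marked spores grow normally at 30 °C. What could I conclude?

Many would worry that the survivors are rare suppressor mutants, but consistent four-spore viability argues against that.

You are also removing many sites beside a wild-type homolog, and verifying by marker position. With scattered substitutions, that can mislead: some revert during integration, probably by copying from the homolog, and normal growth gets credited to an incomplete mutant. Such alleles need sequencing throughout from the final haploid.

That failure requires changes that can be lost while the marker stays correctly placed. In your design, the insertion is itself the mutation. The junctions show that the shortened gene runs directly into the cassette, with no separate substitutions left to revert. Go ahead with your PCR and tetrads. That result would show that the tail, including its nine phosphosites, is unnecessary for normal growth at 30 °C on your medium.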